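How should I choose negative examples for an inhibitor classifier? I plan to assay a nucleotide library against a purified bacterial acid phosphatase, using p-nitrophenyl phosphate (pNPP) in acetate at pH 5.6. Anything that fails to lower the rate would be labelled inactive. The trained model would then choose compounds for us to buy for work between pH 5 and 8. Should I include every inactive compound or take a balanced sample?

Fix the labels before you balance them. Failure to inhibit in acid does not establish inactivity at pH 8. With purified Hel, a bacterial acid phosphatase, 100 µM cyclic AMP speeds pNPP hydrolysis at pH 5.6 and slows it at pH 8. Your plan would teach a model that this real inhibitor is a negative. Whether your enzyme behaves similarly has to be measured.

Run the library in acetate at pH 5.6 and in Tris at pH 8, with 15 nM enzyme, 1 mM pNPP and 100 µM compound. Give each buffer its own compound-free control, and incubate longer if the alkaline control is weak. Stop timed 60 µL samples in 100 µL of 3 M NaOH, since product colour varies with pH, and read at 405 nm. Subtract enzyme-free blanks, then divide each linear rate by the matching control rate.

Store a label for each condition. Draw your overall negatives only from compounds that inhibit in neither, and confirm purchased hits at the pH and in the buffer of their intended use.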